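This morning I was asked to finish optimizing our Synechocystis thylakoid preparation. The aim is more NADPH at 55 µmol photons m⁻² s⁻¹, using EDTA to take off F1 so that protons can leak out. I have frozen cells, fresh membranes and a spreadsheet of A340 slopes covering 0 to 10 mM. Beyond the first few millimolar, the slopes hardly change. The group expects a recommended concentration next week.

I must put phycobilisomes back on the membranes before comparing any rates. EDTA pulls these antennae off together with F1, so at our light level each extra dose trades light harvesting for proton leak. Picking the start of the flat region would leave me about a third above baseline when I could have roughly double. The spreadsheet's chlorophyll correction is no help, because phycobilisomes carry no chlorophyll.

The antennae need an overnight spin, so they come first. Working at 20 °C in 0.8 M potassium phosphate, pH 7.0, I'll treat lysate with 2% Triton X-100 for 30 minutes, clarify it, and load a 0.25–2 M sucrose step gradient. After 16 hours at 150,000 × g, I'll draw off the blue layer between 0.75 and 1.0 M. In mg/mL, (A615 − 0.474 × A652)/5.34 gives me phycocyanin and (A652 − 0.208 × A615)/5.09 gives allophycocyanin.

Next I'll dilute membranes to 20 µg chlorophyll/mL in 10 mM sodium phosphate, pH 7.5, with 5% sucrose, 5% betaine and 5 mM ascorbate. They get 10 mM EDTA for an hour at 4 °C, then six 30-second sonications on ice at 50% duty. Two hour-long washes at 150,000 × g follow, with 10 mM MgCl₂ replacing EDTA for good.

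My unstripped controls need antennae too, since isolation alone sheds some. Each milliliter gets 5 µg chlorophyll plus phycobilisomes supplying about 18 µg phycocyanin and 9 µg allophycocyanin. I'll allow 20 minutes in the dark at room temperature, then pellet to leave the excess behind.

I'll read A340 against a dark cuvette at 30 °C, with 5 µg chlorophyll/mL, 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin, increasing antennae until the slope holds steady.

My benchmarks are the reconstituted controls with 2 mM ADP, with and without 5 µM FCCP. I'll recommend a dose that nears the FCCP rate, and blot for F1 and phycobiliproteins. I don't know whether gentler stripping would do, so I'll reconstitute a 3 mM sample as well.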